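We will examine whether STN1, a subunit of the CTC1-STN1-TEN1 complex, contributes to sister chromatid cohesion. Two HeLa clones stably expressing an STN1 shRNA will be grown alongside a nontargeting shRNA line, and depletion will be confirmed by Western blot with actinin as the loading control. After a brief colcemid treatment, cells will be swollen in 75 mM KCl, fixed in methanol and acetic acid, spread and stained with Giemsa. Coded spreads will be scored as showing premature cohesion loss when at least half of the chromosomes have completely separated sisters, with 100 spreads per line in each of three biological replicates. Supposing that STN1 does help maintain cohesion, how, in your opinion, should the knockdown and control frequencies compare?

If STN1 helps hold sisters together, depleting it should make more spreads cross the scoring threshold, but I want to consider what else could do that. RNA interference can unintentionally lower MAD2, letting cells escape the colcemid arrest and separate their sisters. Two clones carrying the same hairpin would share that effect, and the STN1 blot would not reveal it. Still, this hairpin would need a suitable sequence match and would have to suppress MAD2 substantially. Nothing here suggests that, and severe checkpoint loss is selected against in stable lines. I consider it unlikely, and it would add to the expected difference in any case. Rescue with shRNA-resistant STN1 would settle the attribution.

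I also wonder whether the preparation could obscure the comparison. Prolonged arrest and hypotonic swelling can loosen chromosome arms, but the colcemid treatment is brief and all lines are handled alike. Requiring complete separation in at least half the chromosomes excludes ordinary arm opening, so the background should stay low.

I therefore expect both knockdown clones to show premature cohesion loss more often than the nontargeting line. As a rough estimate, controls might show a few percent and knockdowns two to several times that, with the more depleted clone possibly higher. Most knockdown spreads should still look normal, because depletion is partial and cohesin itself remains present.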